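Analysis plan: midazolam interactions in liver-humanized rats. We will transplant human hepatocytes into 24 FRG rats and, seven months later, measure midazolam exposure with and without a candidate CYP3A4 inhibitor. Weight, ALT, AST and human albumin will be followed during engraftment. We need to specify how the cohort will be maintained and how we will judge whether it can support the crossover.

Recipients will follow an eleven-day NTBC cycle, comprising seven days at 0.2 mg/L and four at 5 mg/L, from one week before intraportal delivery of 2.5 million cells. Retrorsine (30 mg/kg intraperitoneally) will precede delivery by two weeks.

We reject complete withdrawal with weight-based rescue because it would cost about two thirds of the cohort within five months. Weight also seems to misrepresent liver injury in moribund rats, on purely descriptive evidence.

Survival will be estimated by Kaplan–Meier analysis, counting humane euthanasia as death. Weight change will be plotted against end-of-phase enzymes, and each animal's exposure ratio reported beside its human albumin.

Is this regimen certain to deliver the cohort? No. Most recipients survive five months, and successful grafts approach 30% by seven, but this is known for a single line and for the combined treatment only. We will therefore first cycle a small untransplanted group for two months. If injury develops without early rescue, transplantation will proceed. If rescue is required, we will reduce the injury phase to five days.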